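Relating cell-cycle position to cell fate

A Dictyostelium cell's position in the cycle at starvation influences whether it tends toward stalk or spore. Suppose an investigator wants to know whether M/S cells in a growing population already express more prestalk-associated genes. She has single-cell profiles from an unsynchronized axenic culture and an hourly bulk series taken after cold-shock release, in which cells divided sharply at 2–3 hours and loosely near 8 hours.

The direction of her answer depends on which samples define M/S. The sharp first division is a poor choice because it only weakly reproduces the normal M/S program. Moreover, transcripts precede visible division, and G2 growth genes are already peaking at 3 hours. A signature centered there can exchange the phase labels and attach the fate bias to the wrong cells.

Instead, set aside 0–2 hours and provisionally compare 5–7 hours with 3 hours. Sort time-varying genes by peak hour. Cluster the single cells independently, then settle the windows by hypergeometric tests of the cytokinesis and growth clusters' markers against each hourly set, using shared genes as background. Retain genes that peak in the M/S window and significantly exceed the reference, and verify that ribosomal genes do not dominate.

Only then score the cells and relate that score to prestalk expression, removing any genes common to both lists. Interpret high scorers as probably including late G2. The windows rest on sparse evidence, so a firm claim about fate warrants confirmation with a PCNA reporter.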